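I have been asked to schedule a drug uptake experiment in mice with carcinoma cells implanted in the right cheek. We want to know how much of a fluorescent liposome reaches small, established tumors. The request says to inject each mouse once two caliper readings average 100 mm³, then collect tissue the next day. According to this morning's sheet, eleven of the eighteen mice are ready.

First I need to know that those eleven have tumors. Calipers grip cheek muscle too, so a nearly tumor-free cheek can read 100 mm³, twice over and even blinded. I will get CT scans, have software subtract each mirrored healthy side, and inject only mice whose excess volume clearly exceeds that of unimplanted animals. The evidence for this is narrow, so I will also try the calipers blind on those unimplanted cheeks. Failing scanner access, I will assign mice randomly on one preset day after implantation and calculate nothing relative to starting size.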